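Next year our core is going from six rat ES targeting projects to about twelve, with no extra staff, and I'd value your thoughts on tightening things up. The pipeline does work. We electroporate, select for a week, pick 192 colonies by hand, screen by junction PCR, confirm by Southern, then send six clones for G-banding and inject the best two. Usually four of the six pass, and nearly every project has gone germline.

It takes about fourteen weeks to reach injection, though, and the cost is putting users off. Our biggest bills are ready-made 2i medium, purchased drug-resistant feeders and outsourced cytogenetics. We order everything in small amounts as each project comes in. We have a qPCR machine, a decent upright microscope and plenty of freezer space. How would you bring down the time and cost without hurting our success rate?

I'd make medium and feeders in bulk and count chromosomes yourselves, then use qPCR to shortlist clones sooner. Eleven or twelve weeks seems a reasonable target, depending on how long you currently wait for results.

1. Buy for the year. Reserve tested lots, negotiate prices for twelve projects and book cytogenetics slots ahead.

2. Make your own 2i. Keep your current inhibitor and LIF concentrations, freeze single-use aliquots and prepare complete medium weekly. Lot-test B27 and CHIR99021. A different CHIR source of the same stated purity can double aneuploidy or worse in healthy-looking rat ES cells, possibly through impurities, though how often is unknown. Before buying in bulk, split one karyotyped vial between homemade and bought medium for about five passages. Compare cloning efficiency, morphology and about 55 G-banded spreads each, and switch working stocks only if euploidy holds up.

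3. Bank feeders once or twice a year. Expand DR4 or other suitably resistant MEFs to about passage three, inactivate with irradiation or mitomycin C, and freeze in plate-sized aliquots. Test each batch for mycoplasma, growth arrest and ES cell support. If labour is tight, bulk buying is the better compromise.

4. Count chromosomes before outsourcing. Score about twenty Giemsa-stained spreads per clone under a 100x oil objective, looking for at least 70% with 42 chromosomes. Once you know that four in six still pass in your own medium, send only the best three for G-banding, which catches rearrangements that counting misses, and keep the rest frozen as reserves. That roughly halves the bill.

5. Add loss-of-allele and cassette copy number qPCR after junction PCR. This removes mixed clones and extra integrations before expansion. Run the Southern on the finalists alongside G-banding, with injection dates provisionally booked. Most of your time saving will come from here.

6. Pick 96 colonies where your targeting records and new karyotype pass rate justify it. At 10% correct targeting, that gives nine or ten candidates. Keep 192 for difficult loci, or try Cas9-assisted targeting to raise the frequency.

With no extra staff, hands-on time will be your limit, so build the banks before the increase and run projects in pairs, starting about every eight weeks. Change medium and feeders separately, and keep some commercial stock until clones grown in your own have gone germline, since good morphology doesn't guarantee transmission.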